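This method is for counting CM-DiI-labelled haemocytes near the flight muscles of adult mosquitoes. In female Anopheles gambiae viewed by epifluorescence, the usual approach of cutting open the thorax and abdomen can leave fewer identifiable haemocytes in the first abdominal segment than were visible in the intact animal. Cells in the thorax can also become harder to see. Some remain visible, so an undercount may go unnoticed.

Flight muscle torn during dissection can take up CM-DiI, and its fluorescence probably masks nearby haemocytes. Cutting may also dislodge cells. Counting before dissection avoids both problems.

Count at the thoraco-abdominal junction and in the first segment through the dorsal cuticle, leaving the thorax and abdomen unopened. One way to do this is to inject 0.15–0.20 µl of CM-DiI and 0.75 mM Hoechst 33342 in PBS through the thoracic anepisternal cleft. The appropriate CM-DiI concentration is probably 75 µM, diluted from a stock of about 1 mM. Incubate the live mosquito for 20 minutes at 27°C, anaesthetise it on ice, inject 16% formaldehyde, and cut off the head, legs and wings. View it dorsal side up at 200–400×, counting only cells that are 9–18 µm across and carry both labels.

Intact imaging may still miss cells. At each site, use the same preparation for all groups, and check visibility in each group if pigmentation or autofluorescence could differ.

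This advice applies to fixed females about five to six days old. For the thorax itself, and for males, other ages, other species, live animals or confocal imaging, count intact as a precaution wherever that is easy. If it would be costly, or you need dissected counts near the thorax, first count about 15 intact mosquitoes, then dissect and recount the same individuals, looking for newly stained muscle. Dissection is acceptable if the counts hold.

Either preparation serves for the eighth abdominal segment, where haemocytes are very sparse. In segments two to seven, keep to the usual dissection, but run the same paired check before a large experiment. By default, finish all counts at the junction and in the first segment on the intact mosquito, and dissect only afterwards.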